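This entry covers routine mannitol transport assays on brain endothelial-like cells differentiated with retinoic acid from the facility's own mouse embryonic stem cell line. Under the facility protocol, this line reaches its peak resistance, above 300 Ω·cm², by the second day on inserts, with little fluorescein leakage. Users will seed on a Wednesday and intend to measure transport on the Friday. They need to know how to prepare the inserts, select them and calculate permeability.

Keep the Friday assay. A week's wait is needed for mouse cells that tighten slowly, as retinoic acid-treated ESC-D3 derivatives do under one established protocol. Those are below half their final resistance on day 3 and plateau around day 7. The facility line already peaks at high resistance with little leakage by day 2, so its barrier has formed by then.

1. Differentiate the cells by the facility protocol, including its retinoic acid. The two-day timing belongs to this line under these conditions.
2. Apply the usual coating to all inserts, and leave at least one without cells. The filter and medium have a resistance of their own, which must be subtracted.
3. Seed on Wednesday at the usual density and count this as day 0. Consistent seeding keeps runs comparable.
4. Feed on Thursday, taking care not to touch the membrane. A scratch creates a leak regardless of the age of the culture.
5. Read resistance on Friday with all inserts at the same temperature, since temperature affects the reading. Subtract the blank and multiply by membrane area to obtain Ω·cm².
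6. Select inserts reading at least 300 Ω·cm². This excludes the occasional damaged or poorly seeded layer.
7. Add labelled mannitol to the upper compartment and sample the lower one at several times. Correct for the volume removed, because each sample takes some tracer with it.
8. Divide the rate of mannitol appearance by the membrane area and the starting concentration. This gives an apparent permeability that can be compared between runs.
9. Record the line and protocol version with the result, because a change to either calls for a fresh resistance time course.

Five more days of feeding would use up medium and could carry these cultures past their best. Complete the assay on day 2 as planned.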